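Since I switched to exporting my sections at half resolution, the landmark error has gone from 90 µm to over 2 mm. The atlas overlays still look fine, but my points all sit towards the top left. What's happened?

Most likely, your landmarks and registration now use different pixel scales. Image coordinates start at the top left, so points marked on half-resolution images land halfway towards that corner when read as full-resolution coordinates. The same happens if points get halved twice, once by you and once by the software. Since the overlays look fine, the registration itself is probably sound.

To check, take a landmark near the bottom right and compare its plotted x and y with the position of the real feature. If both are half what they should be, multiply the coordinates by two before applying the transform, or remove the extra halving. Also make sure the pixel size recorded for the new exports is twice the original, because a stale value causes the same shrinkage when pixels are converted to micrometres. Correct the scale in just one place, then recompute the error.

If the points are instead all displaced by the same amount, look for a changed crop or canvas origin and add that offset back. Failing that, mark a few fresh landmarks on one exported section and compare their coordinates with the saved ones.

You should get back to roughly 90 µm without registering again. Storing landmarks in micrometres will protect you from future changes in export resolution.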